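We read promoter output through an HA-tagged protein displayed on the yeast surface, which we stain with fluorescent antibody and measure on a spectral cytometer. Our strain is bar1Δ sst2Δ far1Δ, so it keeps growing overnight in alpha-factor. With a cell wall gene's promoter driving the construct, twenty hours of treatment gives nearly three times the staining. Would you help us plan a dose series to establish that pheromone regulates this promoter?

Normalize staining to side scatter, and include the same display construct under two constitutive promoters at every dose. Displayed protein, like GFP, can rise roughly three- to fourfold with pheromone whichever promoter drives it. That increase needs Ste12, grows with dose, and occurs despite far1Δ, so a dose series alone cannot establish regulation.

Keep shmoos inside your gates. Subtract the signal of identically treated and stained tag-free cells, divide by linear side scatter, and take treated over untreated. Once the controls sit near one, a clear departure suggests regulation worth checking by RT-qPCR.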